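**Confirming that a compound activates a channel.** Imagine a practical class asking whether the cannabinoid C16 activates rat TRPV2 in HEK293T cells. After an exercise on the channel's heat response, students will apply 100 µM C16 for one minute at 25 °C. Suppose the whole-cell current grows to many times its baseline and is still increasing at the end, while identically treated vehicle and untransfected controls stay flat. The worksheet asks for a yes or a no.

An unfinished response matters when its amplitude is used as a steady-state value. In HEK293T cells expressing rat TRPV2, earlier heating greatly increases C16 currents, but they continue rising for minutes at 25 °C. Brief applications therefore understate them and can distort a concentration-response curve. Estimating a half-maximal concentration calls for one heat ramp to about 60 °C, followed by recording at 42 °C with a plateau at every concentration.

The worksheet, however, asks only whether activation occurs. A current that clearly exceeds both its baseline and the controls answers that question, whatever level it would eventually reach. Neither a longer application nor a warmer bath is needed.

The usual analysis applies. Students subtract the current just before application from the current at one minute, using the same voltage for both, and compare the difference with those from the vehicle and untransfected controls. They note the concentration, application time, temperature and earlier heating alongside the trace. With the response described, they should answer yes.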